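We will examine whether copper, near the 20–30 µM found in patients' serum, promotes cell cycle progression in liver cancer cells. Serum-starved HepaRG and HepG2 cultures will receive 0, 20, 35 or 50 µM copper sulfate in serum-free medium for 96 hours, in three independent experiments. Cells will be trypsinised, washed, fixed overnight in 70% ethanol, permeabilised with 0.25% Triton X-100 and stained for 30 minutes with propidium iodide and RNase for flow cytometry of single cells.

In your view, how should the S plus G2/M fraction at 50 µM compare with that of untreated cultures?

Serum starvation should leave untreated cultures enriched in G0/G1, although HepG2 cells arrest incompletely. Copper can support growth signalling, including through MEK and ERK, so there is both a mechanism and room for the S plus G2/M fraction to rise.

If the experiment nevertheless gave a wrong answer with clean histograms, the likeliest hidden step would be cell loss before fixation. Without albumin, copper is more available than at the same total concentration in serum. Dead cells could detach and be washed away, leaving normal-looking survivors. However, raising the fraction from an illustrative 20% to 30% by death alone would require losing about 40% of the G1 cells while sparing all the others. Liver-derived cells buffer and export copper well through metallothionein, glutathione and ATP7B, and amino acids in the medium also bind it. Marked toxicity generally takes roughly a hundred micromolar or more. Some stress over four days at 50 µM is plausible, but such extensive, phase-selective killing is unlikely.

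The other blind spot is that propidium iodide measures DNA content, so cells stalled in S or G2 resemble cycling cells. This would require sustained checkpoint activation in a sizeable share of the population, which is also more likely at clearly toxic doses. Counting attached and floating cells at harvest would readily check both possibilities, since growth stimulation should increase viable cell numbers.

The S plus G2/M fraction at 50 µM should therefore most likely be higher than in untreated cultures in both lines, with a corresponding fall in G0/G1 and probably smaller shifts at 20 and 35 µM. A moderate increase is expected, although its size cannot be predicted from the design. Together with increased cell numbers, it would support copper promoting cell cycle progression under these serum-free conditions.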